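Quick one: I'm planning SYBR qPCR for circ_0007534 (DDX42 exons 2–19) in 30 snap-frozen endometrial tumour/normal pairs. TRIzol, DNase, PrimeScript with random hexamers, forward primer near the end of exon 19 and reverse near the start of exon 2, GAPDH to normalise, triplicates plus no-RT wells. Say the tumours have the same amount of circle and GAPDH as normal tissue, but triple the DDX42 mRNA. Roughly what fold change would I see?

The outcome depends on which templates put the two primers face to face. On linear DDX42 cDNA, the forward primer at the end of exon 19 points downstream and the reverse primer at the start of exon 2 points upstream, so they extend away from each other. Only where exon 19 is joined back to exon 2 do they converge and amplify exponentially. Random hexamers copy both the circle and the mRNA, but this orientation selects the junction.

The main concern is that the extra mRNA could still contribute, since it shares the circle's exons. Each primer can anneal to linear-derived DNA, but one-way extension accumulates only linearly and adds negligible signal. A false junction would require something rarer, such as template switching during reverse transcription or trans-splicing, and the no-RT wells would reveal neither. If a fraction f of the normal-tissue signal came from linear RNA and scaled with it, the apparent fold change would be 1 + 2f. A 1% contribution would give 1.02, and reaching 1.5 would require a quarter of the baseline signal to be spurious. That is unlikely for a readily detectable circle, because switching is infrequent and would have to produce a join closely resembling this one.

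Mispriming or primer dimers could also add SYBR fluorescence, but these matter mainly near the detection limit. A single melt peak and one sequenced product showing the exon 19–exon 2 junction would adequately confirm specificity.

The expected tumour/normal fold change is therefore about 1, with ΔΔCt near zero, because both the circle and GAPDH are unchanged. The threefold rise, about 1.6 cycles, would appear only in a separate assay specific to linear DDX42. The design is suitable as planned.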